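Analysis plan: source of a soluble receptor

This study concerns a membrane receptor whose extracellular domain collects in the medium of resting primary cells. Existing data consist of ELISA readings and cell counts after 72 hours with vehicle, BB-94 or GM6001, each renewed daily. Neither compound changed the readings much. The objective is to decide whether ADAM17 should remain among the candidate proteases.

Constitutive shedding measured over days can largely persist under these compounds even when it depends on ADAM17. The drug data will therefore not be used to exclude it. Evidence for this discrepancy is narrow, so stable knockdown will decide the matter in our cells.

We will compare two independent lentiviral ADAM17 shRNAs with a non-targeting control, using at least three biological replicates and two isolates. Western blots must confirm depletion at both ends of the 72-hour collection. The primary outcome will be 1 − (knockdown ÷ non-targeting control), calculated from soluble receptor per cell and reported with a confidence interval.

ADAM17 will be retained if both shRNAs lower release. It will be rejected as a major contributor only if strong depletion leaves release unchanged and the interval excludes a prespecified meaningful reduction. Weak depletion or disagreement between shRNAs will count as inconclusive.

A supporting analysis will compare TIMP-1, TIMP-2 and TIMP-3 overexpression with empty vector, monitoring caspase-3 for apoptosis. Suppression by TIMP-3 alone will be considered consistent with ADAM17. Neither analysis establishes direct cleavage.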